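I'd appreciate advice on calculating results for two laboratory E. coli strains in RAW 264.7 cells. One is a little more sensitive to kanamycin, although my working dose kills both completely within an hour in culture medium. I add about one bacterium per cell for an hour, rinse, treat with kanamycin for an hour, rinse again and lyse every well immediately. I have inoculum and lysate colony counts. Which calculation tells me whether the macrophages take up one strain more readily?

Use the ordinary one: percentage uptake equals 100 × lysate colony-forming units / inoculum colony-forming units, with both expressed per well.

Unequal kanamycin sensitivity becomes a serious concern when infected macrophages sit in the drug for many further hours. They keep drinking it in, and the more sensitive strain can lose more of its intracellular population. That is why a survival time course should continue in antibiotic-free medium.

Your experiment ends straight after a brief kill, so that prolonged exposure never occurs. You have also established that the treatment removes free bacteria of both strains. There is no reason to redesign or repeat it.

Divide each lysate count by that strain's own measured inoculum, because matching optical densities does not guarantee matching viable numbers. Average the technical replicates, confirm that the wells held similar numbers of macrophages, and compare log-transformed percentages across independent experiments. Describe the result as viable bacteria internalized at the time of harvest. It answers your uptake question, although it says nothing about their later fate.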